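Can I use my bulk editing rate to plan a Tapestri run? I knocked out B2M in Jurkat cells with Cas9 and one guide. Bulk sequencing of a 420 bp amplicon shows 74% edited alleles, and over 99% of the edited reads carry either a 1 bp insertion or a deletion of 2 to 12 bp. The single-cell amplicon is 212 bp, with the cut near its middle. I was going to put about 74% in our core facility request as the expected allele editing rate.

Yes, plan on about 74%. The bulk rate can be too optimistic when a guide makes many deletions longer than about 40 bp, because a short droplet amplicon may under-report them even though the primer sites survive. In that case you would budget on the small indels alone. Your edits, however, are practically all small indels already. A 12 bp deletion leaves a 200 bp product, comfortably above the provisional warning level of roughly 170 bp. No discount is needed, so submit the request with your usual allowance for cells that fail genotyping.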